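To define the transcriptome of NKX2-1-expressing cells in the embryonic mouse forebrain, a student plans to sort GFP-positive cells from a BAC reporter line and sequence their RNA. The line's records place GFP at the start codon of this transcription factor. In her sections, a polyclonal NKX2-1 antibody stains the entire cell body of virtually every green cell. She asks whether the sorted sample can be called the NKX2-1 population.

**1. Does the staining justify that name?**

It does not yet. NKX2-1 is nuclear, so whole-cell staining suggests that the antibody may bind a native fragment fused to GFP. Ectopic cells would then look correct, enter the sort and contribute misleading transcripts.

**2. What should she check before sorting?**

She should compare transgenic and nontransgenic tissue in single confocal planes, also at high gain. She should sequence the genomic junction from the 5′ untranslated region into GFP and compare its translation with the immunogen. Any fusion should be expressed in other cells and stained beside a plain GFP control.

**3. If the antibody detects the fusion, can she still use the line?**

She can if it passes independent validation. Using a separate cell-type marker, she should divide double-positive counts by all NKX2-1-positive cells and by all marker-positive cells in nontransgenics, then repeat with GFP in age-matched transgenics. Both fractions should agree across a developmental change. That supports population agreement, while cell-by-cell identity requires a probe or antibody that cannot detect the transgene's products.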